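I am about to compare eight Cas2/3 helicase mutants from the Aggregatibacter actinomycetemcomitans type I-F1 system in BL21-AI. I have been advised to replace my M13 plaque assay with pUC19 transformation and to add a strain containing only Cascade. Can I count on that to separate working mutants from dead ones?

Yes. Efficient plasmid interference requires Cas2/3, whereas Cascade suppresses M13 plaques by itself. Cascade still has a marked partial effect on plasmids, which is why you need that extra strain.

Induce with 0.1 mM IPTG and 0.2% arabinose, transform with target and non-target pUC19, and calculate non-target over target colonies per microgram. Using one crRNA, test the mutants, wild type and Cascade plus empty vector in triplicate. The two controls must differ by clearly more than replicate scatter. Place each mutant between them, and call it active only if it beats Cascade alone.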